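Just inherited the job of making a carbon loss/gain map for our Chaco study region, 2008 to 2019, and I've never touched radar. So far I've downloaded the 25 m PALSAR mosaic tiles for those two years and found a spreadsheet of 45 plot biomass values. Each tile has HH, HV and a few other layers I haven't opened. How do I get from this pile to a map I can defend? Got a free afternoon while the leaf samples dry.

The route is to calibrate HV backscatter against your plots, predict carbon for both years and subtract. You can draft that this afternoon, but open the date layer first. Mosaics are stitched from passes on different days, and wet ground can look like extra biomass. Dates count days from launch, normally 24 January 2006 for ALOS and 24 May 2014 for ALOS-2. Check them against CHIRPS rainfall, hoping for dry spells between about June and September.

In QGIS or R's terra, use the mask layer to remove water, layover, shadow and missing data. Convert HV to linear power as DN squared times 10^-8.3, check that the years line up, and average to 100 m to reduce speckle. Take 10 times log10 for decibels only after averaging. You can leave HH and the incidence angle layer for troubleshooting.

Next, check the plots' coordinates, sizes, dates and units, multiplying dry biomass by 0.47 for carbon. Extract HV over each plot from the mosaic nearest its measurement year, regress log carbon on HV in decibels, and cross-validate, correcting for bias when you back-transform. Expect sensitivity to fade around 100 to 150 Mg/ha of biomass, sometimes sooner.

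Your two years come from different satellites, so compare them over undisturbed woodland and stable open ground, and correct any systematic difference before applying the same regression to both. Changes smaller than about twice the standard deviation at those sites should be mapped as undetectable, though kept in regional totals.

For the defensible version, add 2007, 2009 and 2010, plus 2017, 2018 and 2020. Any change that follows the date layer's stripes is almost certainly an artefact, and rainfall checks or moisture corrections may not remove it, probably partly because the provider has already adjusted the passes. So compute change for all 16 early and late year pairs, flag pass combinations that are outliers within an area three or four passes wide, and weight each year by its unflagged pairs at each pixel when averaging each period. Check that the stripes fade.

If good acquisitions are scarce, use individual dry-season scenes from the Alaska Satellite Facility and PALSAR-2 ScanSAR in Earth Engine. Bootstrap plots, years and the sensor correction for intervals, and check clearings against MapBiomas Chaco. Clearing should be convincing, while slow gains will be tentative without remeasured plots.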